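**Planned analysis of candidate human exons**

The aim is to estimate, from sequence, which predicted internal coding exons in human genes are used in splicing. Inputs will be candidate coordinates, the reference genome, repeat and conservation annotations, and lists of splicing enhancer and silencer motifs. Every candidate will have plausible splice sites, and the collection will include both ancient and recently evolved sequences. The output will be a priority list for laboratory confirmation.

**Predictor.** We will score candidates relative to their introns. Flanks of real human coding exons average fewer enhancers and more silencers than flanks of unused lookalikes, and exon-only coverage loses this evidence.

**Calculation.** Eligibility requires 46 exonic nucleotides and 126 per intron. Sense-strand exons will lose 3 nucleotides per end. Flanks will comprise 100 nucleotides per side, after skipping 20 upstream and 6 downstream. For each combined hexamer list, ESEcomb (enhancers) and ESScomb (silencers), we will compute (De − Di) / max(De, Di), where De and Di are the covered fractions of exon and pooled flanks. Two zeros will score zero.

**Interpretation.** Enhancer values above +0.136 or silencer values below −0.216 will favor use. Each gives about 70% accuracy on balanced human sets of mostly ancient, fixed-site exons and repeat-free lookalikes, with silencers benefiting more from the flanks.

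**Subgroups.** Young exons outside Alu repeats show weaker contrast and will not be excluded by score. Unused antisense Alu segments of at least 80 nucleotides pass the silencer cutoff on average, so such candidates will be ranked against them, an approach of undetermined accuracy. The leaders in each group will proceed to RT-PCR.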